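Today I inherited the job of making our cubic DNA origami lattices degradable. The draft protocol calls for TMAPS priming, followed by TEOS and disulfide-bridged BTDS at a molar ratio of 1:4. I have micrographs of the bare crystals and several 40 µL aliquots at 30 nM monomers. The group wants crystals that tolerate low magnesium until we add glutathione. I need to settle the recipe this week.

A coating need not have the composition of its feed. With two silicon atoms per molecule, BTDS would supply about 89% of this blend's silicon, yet TEOS could still decide whether the shell opens. It probably lays down an uncleavable network while the bulkier BTDS lags behind. I will therefore drop TEOS completely and compensate with plenty of BTDS.

Each aliquot gets 0.75 µL of TMAPS diluted 1:9 in methanol and 30 minutes of shaking at 4°C. Then I will add about 1.9 µL of neat BTDS, step up to room temperature across eight hours, and leave it shaking overnight.

The evidence against blends is narrow, and not every lab sees the same thing, so I need my own check. I will hold samples for three hours with or without fresh 10 mM glutathione, wash, and give them at least three hours in magnesium-free Tris-acetate-EDTA beside bare and TEOS controls. Only bare and reduced BTDS lattices should appear broken in micrographs. If unreduced ones break, I will raise dose and time.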